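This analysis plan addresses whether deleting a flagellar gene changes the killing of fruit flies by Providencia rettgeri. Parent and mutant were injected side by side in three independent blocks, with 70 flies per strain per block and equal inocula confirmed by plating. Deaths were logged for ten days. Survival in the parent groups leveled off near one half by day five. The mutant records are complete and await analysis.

We will analyze the existing dose. Retesting with fewer cells is warranted when the parent kills every fly, since an overwhelming challenge can conceal mild attenuation. Here half the flies survive the parent, so that concern does not apply.

Strains will be compared by log-rank test stratified by block, censoring survivors on day ten. We will report Kaplan–Meier curves, timing of deaths and final survival with confidence intervals. A nonsignificant result will be described as no detected difference under these injection conditions and will not trigger further dilutions.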